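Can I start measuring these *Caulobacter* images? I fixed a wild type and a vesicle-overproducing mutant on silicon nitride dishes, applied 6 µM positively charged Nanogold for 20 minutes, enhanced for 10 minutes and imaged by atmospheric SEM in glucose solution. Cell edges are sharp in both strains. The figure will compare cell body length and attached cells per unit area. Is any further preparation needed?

A hasty answer would wrongly send you back for two days of staining because you mentioned a vesicle mutant and gold labeling. That concern applies when the vesicles themselves are being counted. Enhanced Nanogold can leave them indistinct, probably because they carry too little metal, so those counts call for a further stain with osmium, thiocarbohydrazide, osmium, uranyl acetate and lead.

Your figure concerns the length and number of whole cells. Gold alone is sufficient for cell outlines, and yours are sharp in both strains, so go ahead with the images you have.

Calibrate the pixel size and choose fields by a consistent rule, ideally with the strain names hidden. Trace each cell body along its curved midline from pole to pole, leaving out the stalk. Exclude cells tilted away from the window from the length measurements. For attachment, divide the cell count by the imaged area, treating border cells and dividing cells the same way throughout. Summarize each dish and compare strains using independent cultures as replicates.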